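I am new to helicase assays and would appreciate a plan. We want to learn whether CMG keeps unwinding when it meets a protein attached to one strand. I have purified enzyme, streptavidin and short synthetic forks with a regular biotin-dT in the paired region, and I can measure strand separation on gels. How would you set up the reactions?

Most people would begin by mixing the DNA with streptavidin. That alone can sacrifice half the unwinding, apparently because CMG loads less well, and it looks just like blockage. Instead, incubate CMG with the fork and ATPγS, bind the roadblock second, and add ATP with free biotin last. The penalty depends on geometry, so compare both orders against unblocked DNA.

Use traptavidin or a PEG4 linker as well, since streptavidin stays on single strands but drifts off regular biotin-dT in paired DNA. Check retention on the duplex under assay conditions, with free biotin and no helicase.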